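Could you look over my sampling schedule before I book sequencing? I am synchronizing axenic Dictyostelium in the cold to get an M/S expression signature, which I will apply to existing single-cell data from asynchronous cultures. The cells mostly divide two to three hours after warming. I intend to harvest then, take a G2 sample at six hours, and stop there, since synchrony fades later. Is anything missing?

Yes, you need a longer series, and your two labels are probably backward. Growth genes peak at around three hours. By six, M/S transcripts are high in preparation for the next division, near eight. Harvesting earlier won't rescue the design, because the first cycle shows little of the normal M/S program. Here is my plan.

Collect every hour for ten hours, counting cells as you go. Treat five to seven hours as the candidate M/S window and three as its reference, and keep zero to two out of that comparison.

Convert each well-detected gene to percentages of its total normalized expression. If its maximum exceeds its median by over 1.5 median absolute deviations, assign it to its peak hour. Finalize the windows through hypergeometric overlap with your single-cell cytokinesis and growth markers, using jointly measured genes as background. Your signature comprises genes peaking in the M/S window and significantly elevated over the reference.

This schedule has only modest evidence behind it and may shift with strain or medium, so check your calls with a PCNA reporter if you can.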